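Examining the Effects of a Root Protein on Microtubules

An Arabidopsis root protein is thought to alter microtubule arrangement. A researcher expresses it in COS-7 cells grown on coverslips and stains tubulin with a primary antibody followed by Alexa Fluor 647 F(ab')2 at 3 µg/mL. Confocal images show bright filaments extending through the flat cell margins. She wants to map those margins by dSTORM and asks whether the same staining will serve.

Her staining is a suitable starting point. Ordinary secondary concentrations become troublesome in whole roots, where walls restrict TIRF and deeper illumination excites out-of-focus dye above autofluorescence. Dense bundles add overlapping blinks, and dilution to around 0.04-0.1 µg/mL may be needed. Here only the protein comes from a root. The specimen is a thin animal cell lying against glass, so the standard procedure applies.

1. Fix and permeabilize expressing and control cells identically. Quench with sodium borohydride if glutaraldehyde was used, then block.

2. Apply the established primary and keep the secondary at 3 µg/mL. Wash thoroughly and postfix.

3. Add beads for drift correction and mount in fresh switching buffer.

4. Illuminate the margins in TIRF. Once most dyes are dark, acquire 20,000-30,000 frames, adjusting exposure so that a blink lasts two to three frames.

5. Fit single emitters and correct drift. Estimate precision as σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²), where s is the standard deviation of the point spread function, a the pixel size, N the photons per event, and b the background noise in photons per pixel.

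6. Superimpose about 30 isolated, point-like clusters and compare their full width at half maximum with 2.35σ. Confirm that single microtubules are continuous and roughly 50-60 nm across, then map their arrangement.

Borrowing the root dilution would risk leaving long stretches unlabeled, and those gaps could be mistaken for an effect of the protein. Even in roots, the benefit of such dilution varies between laboratories. She should therefore inspect her first movie for separate blinks on a dark background and, on seeing them, carry on with her usual recipe.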